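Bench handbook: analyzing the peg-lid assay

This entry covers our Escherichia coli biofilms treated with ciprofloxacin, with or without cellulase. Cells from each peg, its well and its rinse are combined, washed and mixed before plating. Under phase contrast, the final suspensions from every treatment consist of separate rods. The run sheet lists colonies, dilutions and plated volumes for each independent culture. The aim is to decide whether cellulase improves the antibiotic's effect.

1. Use the counts as they stand. Enzymes distort this comparison when they split clumps that persist in other treatments, giving more colonies per survivor. All our suspensions contain separate rods, so that cause is absent.

2. Convert to log10 total CFU per peg and well, because killing is compared as a ratio.

3. Subtract the ciprofloxacin value from the combination value within each culture, since these share an inoculum.

4. Report the mean difference and its confidence interval. An interval wholly below zero supports improved killing, while one spanning zero means none was detected.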